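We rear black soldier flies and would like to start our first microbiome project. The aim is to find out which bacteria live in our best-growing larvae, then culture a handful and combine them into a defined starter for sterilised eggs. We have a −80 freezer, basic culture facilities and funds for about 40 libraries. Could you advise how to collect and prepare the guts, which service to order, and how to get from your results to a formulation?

I would order 16S amplicon sequencing of DNA and culture from the same guts, so that you can match abundant bacteria to isolates you actually hold. Compare fast and slow growers of the same instar and feed, since the best larvae alone won't show what is distinctive. Eight independent trays, each providing a fast pool, a slow pool and a substrate sample, take 24 libraries. Add two extraction blanks and a mock community, and save the rest for testing the starter.

Collect actively feeding larvae before they darken. Weigh and chill them, rinse in 70% ethanol and then sterile water, and dissect out whole guts with sterile tools. Homogenise five per pool in about 2 ml of PBS. Freeze some at −80 for DNA, bank some in 20% glycerol so you can go back for missed organisms, and plate the rest fresh. Extract with a bead-beating soil or stool kit.

Ask for Illumina V3–V4 sequencing at about 30,000 to 50,000 read pairs per sample, with a sequence variant table, taxonomy and raw reads. Full-length 16S is worth having if similarly priced, as it separates species better. Meanwhile, plate dilutions on tryptic soy, MacConkey and MRS agar at 30 °C, in air and in an anaerobic jar. Purify and freeze 50 to 100 isolates and identify them by Sanger sequencing.

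Choose four to six that occur consistently in good growers, favouring any enriched over slow growers. Providencia, Enterococcus and Morganella are likely finds, but include opportunistic pathogens, so check containment requirements. Grow strains separately, wash them and mix viable counts in proportion to their mean DNA abundances in good growers, starting at about a million CFU per gram of autoclaved feed. DNA is a safer guide than RNA because ribosome content varies between cells, so an RNA-based recipe can oversupply one strain enough to harm larvae. This may not hold in every insect, so test your recipe alongside an equal mix.

Separate the egg clumps before disinfecting, and confirm sterility by culturing hatchlings. Compare the starter with uninoculated and whole gut homogenate controls, using at least five containers each and recording survival, weight and time to prepupation. If survival falls below the uninoculated control, try reducing the dominant member before replacing strains. If the starter matches the homogenate, omit one strain at a time to find which you need.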